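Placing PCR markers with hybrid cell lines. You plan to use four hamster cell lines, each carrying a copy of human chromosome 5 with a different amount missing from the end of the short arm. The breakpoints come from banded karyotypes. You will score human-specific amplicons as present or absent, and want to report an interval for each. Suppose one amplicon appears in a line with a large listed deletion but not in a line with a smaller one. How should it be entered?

Enter it as unresolved for now. Calling it proximal because it survives the larger deletion assumes that the karyotype describes the line's DNA content correctly.

That assumption fails in bread wheat line 1AL6. Its nominal break is at 0.56, but it carries some markers from beyond the 0.61 break of 1AL3, and so 1AL1 and 1AL3 are used for binning instead. Relocated DNA is one possible cause, as are a wrong breakpoint and mislabelled seed. The wheat case doesn't establish a fault in your cells, but it suggests where to start.

1. Repeat the reaction with human DNA, hamster DNA and a quality control for every template.
2. Type all four lines with about ten independently mapped markers, concentrating on the disputed region.
3. Order the lines by listed deletion size, and confirm that each loses everything the smaller deletions lose.

A reversed pair shows that the listed order fails, without telling you which member is responsible. Draw your intervals from lines whose losses nest and match the known map, and treat the others as supplementary.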